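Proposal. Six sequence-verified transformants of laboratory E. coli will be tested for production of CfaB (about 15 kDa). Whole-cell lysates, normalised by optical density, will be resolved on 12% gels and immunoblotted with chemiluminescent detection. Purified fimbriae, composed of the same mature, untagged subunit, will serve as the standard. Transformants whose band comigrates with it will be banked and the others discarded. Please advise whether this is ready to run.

Review. A reviewer's first question is normally whether a tag makes the standard heavier than the native protein, and yours has none. My concern is that the pass criterion compares materials of very different purity. It assumes that only the target determines where the signal appears. When accompanying material also has an influence, the comparison confounds what the target is with what it was loaded in.

The transformants' CfaB will enter the gel with everything else in the cell, and the standard will not. Lysate can consistently slow this subunit, leaving its band above that of the identical purified protein. This is documented for only one gel system and the responsible component is unknown, but if your gels behave likewise, the rule would discard every successful transformant.

Please revise before starting, so that the positional standard is purified fimbriae mixed into negative lysate. Grow the untransformed parent alongside the transformants and load the same cell equivalents. Spike one portion of its lysate before adding sample buffer, aiming for a signal similar to the test bands. The first gel should carry pure standard, spiked parent, transformants and unspiked parent in neighbouring lanes. Measure the gap between the first two, and set your tolerance from repeat runs, since there is no established figure. The criterion should then read: "Transformants will be banked when their band aligns with the spiked standard and is absent from the parent."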